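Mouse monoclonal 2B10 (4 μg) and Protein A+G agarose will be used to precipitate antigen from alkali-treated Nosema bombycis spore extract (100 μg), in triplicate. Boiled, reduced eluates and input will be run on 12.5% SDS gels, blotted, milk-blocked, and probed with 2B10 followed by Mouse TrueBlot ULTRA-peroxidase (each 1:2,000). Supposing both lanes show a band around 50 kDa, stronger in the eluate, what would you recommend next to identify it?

Boiling releases your antibody along with its antigen, and 4 μg of IgG yields roughly 2.7 μg of heavy chain at about 50 kDa. However, TrueBlot strongly prefers native IgG, so fully reduced heavy chain should contribute little signal. Protein A or G shed from the beads could also bind your probing antibodies in this region. Neither can explain the input band, because that sample never met the beads or precipitating antibody. The likeliest reading is a real antigen of about 50 kDa recovered by the precipitation.

The heavy chain is still physically in the gel, though, and will follow the antigen into a digest. If the target is roughly 0.1 to 1% of your extract and you recover a third, you would have about 30 to 300 ng. That excess of antibody would spoil a simple peptide mass fingerprint, but LC-MS/MS can normally identify a protein against such a background.

I would run a parallel Coomassie gel, excise the region matching the blot, and submit it for tryptic LC-MS/MS, searching N. bombycis together with silkworm, mouse immunoglobulin and common contaminants. Include the same slice from an isotype-control precipitation, and blot a 2B10-plus-beads sample without extract to check how much eluate signal comes from reagents. If antibody peptides crowd out the target, crosslink 2B10 to the beads and elute at low pH. Then confirm the best specifically enriched candidate by expressing it recombinantly and showing that 2B10 recognizes it.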